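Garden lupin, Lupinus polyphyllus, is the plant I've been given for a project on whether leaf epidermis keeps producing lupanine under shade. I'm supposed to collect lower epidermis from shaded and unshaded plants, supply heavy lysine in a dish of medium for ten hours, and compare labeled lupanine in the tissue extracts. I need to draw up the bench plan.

Each peak I measure will reflect what the strip made minus whatever it lost before extraction. In one bitter cultivar of narrow-leafed lupin, lower leaf peels lose virtually all their alkaloids over six hours in B5 feeding medium. Anything similar here could look like production stopping. I can't assume it carries over, especially as isolated petiole epidermis of my species readily takes up lupanine.

So I'll split peels from both light treatments, freezing one half immediately and incubating the other for ten hours in my planned medium and volume. Unlabeled lupanine in the halves, used medium and a blank, expressed per starting mass, will reveal any loss while leaving its cause open.

If content holds, I'll feed peels. If lupanine turns up in the medium, I'll assay that too. For depleted peels or a negative result, I'll feed whole leaves through the petiole, then peel and freeze, and confirm the source with pathway gene qPCR and mass spectrometry imaging before attributing anything to shade.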